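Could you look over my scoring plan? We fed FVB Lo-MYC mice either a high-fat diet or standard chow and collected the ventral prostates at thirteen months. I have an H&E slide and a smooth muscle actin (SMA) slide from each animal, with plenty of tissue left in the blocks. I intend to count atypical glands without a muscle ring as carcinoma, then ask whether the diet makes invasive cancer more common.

Go back to the blocks for a keratin 5 or p63 stain before you count. In these mice, cribriform prostatic intraepithelial neoplasia (PIN) often sheds nearly all its muscle while still in situ, usually keeping some basal cells. Under your rule, a diet that merely increased this precursor would seem to promote invasion.

1. Stain adjacent sections with H&E, for SMA, and for the basal marker, checking that benign glands show basal staining.
2. Find the borders lacking SMA and search them for flattened basal cells.
3. Record cribriform PIN where cells bridge the lumen, some basal cells persist, and nothing enters stroma.
4. Record apparent microinvasion where small buds enter stroma through muscle gaps, noting whether basal cells remain. These buds arise from cribriform glands and look less atypical than PIN, so do not insist on large nucleoli.
5. Record unequivocal carcinoma only where glands infiltrate stroma or fat and have no basal cells, confirmed on another level.

Settle these rules before scoring, and compare the diets separately for microinvasion and carcinoma. Until then, label your counts as suspected invasion.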